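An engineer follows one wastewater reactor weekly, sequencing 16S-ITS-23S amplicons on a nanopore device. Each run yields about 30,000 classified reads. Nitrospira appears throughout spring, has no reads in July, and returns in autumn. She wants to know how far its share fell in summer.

Let the genus have true share p. To be counted, its DNA must be extracted, amplified, retained by filters and correctly named. Combine these stages into r, its recovery relative to the community.

Among N reads, the expected count is Npr, so the probability of none is approximately exp(−Npr). Setting this to 0.05 gives

p < 3/(N × r).

If r = 1, July's ceiling is 0.01%. If r = 0.001, it is 10%. The zero cannot distinguish these cases, and long amplicons can miss genera that abundant. Spring's detections do not fix July's r, since the strains, for example, may differ.

A ceiling therefore requires another measurement. After searching unfiltered and unassigned reads, run Nitrospira and total bacterial qPCR on July's DNA, with positive controls and extraction blanks. Clear signal above the blanks exposes a false negative. Otherwise, divide the validated detection limit by total 16S copies. Without this, report non-detection only.

Such losses are not seen in every lab, so test your workflow on a mock community.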